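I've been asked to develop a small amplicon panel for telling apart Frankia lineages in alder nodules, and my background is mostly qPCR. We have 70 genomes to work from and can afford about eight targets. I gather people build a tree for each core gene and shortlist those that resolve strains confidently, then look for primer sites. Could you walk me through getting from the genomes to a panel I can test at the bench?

Start by defining your lineages with a core-genome tree. Annotate with Bakta, find single-copy core genes with GET_HOMOLOGUES, then run GET_PHYLOMARKERS in IQ-TREE mode to discard recombinant or uninformative genes and build that tree. Its FastTree mode tends to give higher branch supports, letting weak genes through at the same cutoff.

From the best 30 genes, find variable 300 to 450 bp windows with conserved flanks. Rebuild trees from those windows, since whole-gene resolution may not carry over, and choose twelve that together separate every lineage.

Design primers in Primer3 with melting temperatures around 62 to 65 °C, and screen against alder and other bacteria with Primer-BLAST.

Test on known Frankia DNA, nodules and alder leaf as a negative, using an annealing gradient and 5% DMSO for the high GC content. Keep the best eight. Sanger sequence single, surface-sterilised lobes, switching to Illumina if double peaks suggest mixed strains.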